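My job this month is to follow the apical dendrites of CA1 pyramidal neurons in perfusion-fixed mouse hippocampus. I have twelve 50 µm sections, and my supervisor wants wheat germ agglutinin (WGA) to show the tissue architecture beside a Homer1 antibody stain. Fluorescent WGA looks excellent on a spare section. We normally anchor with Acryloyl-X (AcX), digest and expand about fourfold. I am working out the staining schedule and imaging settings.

The antibody should anchor adequately, but I cannot assume that of WGA. AcX needs amines, and WGA is poor in lysines, so much of that excellent stain could leave the gel. I will build the experiment around a streptavidin that carries its own anchors. My amounts and times are starting guesses.

1. I will order biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled fluorophore spectrally separate from the Homer1 label.
2. After mild permeabilization and immunostaining, I will apply the WGA at 10 µg/mL at least overnight and wash thoroughly.
3. I will add the streptavidin at 15 µg/mL overnight and wash. This must happen before gelation, so that it copolymerizes and records where the WGA was. Free biotin would occupy my readout sites, so it stays out of the buffers.
4. I will anchor the tissue and antibodies with AcX, gel and digest.
5. Once the protease is washed out, I will add the fluorophore at 1 µM overnight, wash and expand. The dye thus escapes polymerization damage.

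WGA loss is documented only qualitatively, and labs have had mixed results, so three sections go to a pilot. One gets this procedure, one gets fluorescent WGA, and one omits WGA to expose endogenous biotin and nonspecific binding.

For the direct stain, I will divide integrated, background-subtracted signal after expansion by that before, using the same anatomical volume and settings. That gives the retained fraction R. Mean intensity scales as R/64 at fourfold expansion, and I cannot borrow the antibody figure of about half. Exposures will come from the expanded pilot.

A dark center would call for thinner sections or longer incubations, while dimness throughout would make me try shorter digestion. I expect somewhat sparser labeling than before expansion, so I will aim for apical trunks and major branches and make no promises about fine axons.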